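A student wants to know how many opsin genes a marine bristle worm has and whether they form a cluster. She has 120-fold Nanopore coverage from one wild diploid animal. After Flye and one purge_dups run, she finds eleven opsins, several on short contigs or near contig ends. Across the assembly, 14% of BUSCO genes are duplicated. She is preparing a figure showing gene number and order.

**How could these contigs arise?** Divergent haplotypes assemble separately and interrupt contigs, so alleles resemble extra genes and clusters look dispersed. Purging again cannot restore adjacency.

**What should precede her figure?** She should align reads to the complete draft, drop those assigned to flagged haplotigs, and reassemble from scratch, repeating with updated depth cutoffs until none are flagged.

**Which assembly should she annotate?** She should polish and use the round best balancing contiguity and low BUSCO duplication with completeness intact, which need not be the last. The method is lightly tested, so it must outperform her present assembly.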